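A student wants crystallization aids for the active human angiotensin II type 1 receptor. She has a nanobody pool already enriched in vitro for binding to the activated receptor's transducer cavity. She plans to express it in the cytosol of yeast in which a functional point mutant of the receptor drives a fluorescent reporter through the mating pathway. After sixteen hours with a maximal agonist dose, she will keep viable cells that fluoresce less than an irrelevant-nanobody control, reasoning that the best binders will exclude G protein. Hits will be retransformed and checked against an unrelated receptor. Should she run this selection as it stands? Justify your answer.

The natural expectation is that a nanobody occupying the transducer cavity will compete with G protein and dim the reporter. Some ways of getting false hits are already covered. Viability gating removes dying cells, retransformation removes host mutations, and the unrelated receptor exposes nanobodies that suppress the pathway generally. The point mutant could alter the epitope, but its ability to signal suggests that the cavity is largely intact.

The harder question is whether a good binder could leave cells just as bright, or make them brighter. Human GPCRs often fold and traffic inefficiently in yeast, so the supply of functional receptor can limit signaling. A cytosolic nanobody can reach the receptor's intracellular face from the time of synthesis, and one that stabilizes it could increase that supply or protect activated receptor from removal. Because binding is reversible, the rescued receptors would still spend some time free to activate G protein. The stabilizing property wanted for crystallography could therefore offset or outweigh competition.

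Competition should win if the nanobody is abundant and occupies nearly every receptor, but cytosolic folding and expression vary widely among nanobodies. The assay conditions also work against detecting it. With maximal agonist, an amplifying kinase cascade and sixteen hours of reporter accumulation, a small unblocked fraction could give almost full fluorescence. The planned follow-up checks only examine retained clones, so they would never reveal that useful binders had been discarded.

She should not run the selection as it stands. Whether binders will actually increase the signal is uncertain, but the risk that dimness ranks them poorly is substantial. She should first test a few confirmed cavity binders from the pool against the irrelevant control, across agonist doses at an early and a late time, and set the sorting gate in whichever direction they move the reporter.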